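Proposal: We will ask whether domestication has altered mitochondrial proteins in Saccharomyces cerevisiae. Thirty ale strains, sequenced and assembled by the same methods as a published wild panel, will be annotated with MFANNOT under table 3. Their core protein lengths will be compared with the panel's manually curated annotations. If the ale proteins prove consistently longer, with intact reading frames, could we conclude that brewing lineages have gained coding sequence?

Review: A sequencing batch effect is the obvious concern with a borrowed panel, but the matched methods largely answer it.

The groups still differ in how their gene limits are decided. In one, a curator decides, while in the other, the limits follow from a parameter selected for translation. An automatic rule that is too generous about beginnings lengthens whatever it is applied to. Apply it to only one group, and it creates a group difference.

The generous rule here is MFANNOT's acceptance of AUA starts under table 3. AUA encodes methionine within these genes but is not an established initiator, and it is plentiful in the AT-rich DNA upstream. Ale proteins would thus appear longer even if the two groups had identical genomes. Intact frames offer no reassurance, because the false additions are in frame too. The proposed conclusion would not follow.

The authors should define coordinates under table 4 (`-g 4`), join the exons, and translate them independently with table 3. MFANNOT's table 4 proteins must not be used, since misread CUN and AUA codons would create false substitutions between the groups. Both panels should then be curated to one standard, with AUG starts confirmed and N-termini aligned. Any surviving length difference needs inspection for intron errors and readthrough, and an extension beginning at AUA should count only if there is direct evidence that translation starts there.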